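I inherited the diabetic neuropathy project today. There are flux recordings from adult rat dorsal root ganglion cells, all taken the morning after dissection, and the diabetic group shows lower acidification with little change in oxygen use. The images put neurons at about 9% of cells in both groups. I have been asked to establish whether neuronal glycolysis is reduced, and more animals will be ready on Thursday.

Each trace sums every cell's activity, so these huge neurons could outweigh the numerous glia, even for acidification. Purifying might just cost me neurons. That expectation has limited support, so I'll check both groups. Soon after seeding uncoated wells, I'll rinse the weakly adherent neurons out of some, then assay everything on Friday. Staining must show few neurons but plentiful other cells remaining. I'll scale each background-corrected rinsed rate to the intact wells' non-neuronal count and divide by the intact rate. If that fraction can't account for the drop, I'll keep our preparation.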